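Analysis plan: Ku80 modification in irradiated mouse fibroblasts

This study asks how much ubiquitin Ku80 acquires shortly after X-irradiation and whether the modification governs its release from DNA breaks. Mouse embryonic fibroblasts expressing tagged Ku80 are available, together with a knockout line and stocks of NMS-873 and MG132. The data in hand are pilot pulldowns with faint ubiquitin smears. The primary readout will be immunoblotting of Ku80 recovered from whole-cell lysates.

The usual first move would be to preincubate with MG132, or with NMS-873 to stop extraction by p97. We will not make either our default. Both can sharply reduce a burst of ubiquitylation, probably by exhausting free ubiquitin before the damage occurs. That could outweigh any conjugates saved, leaving abundant but poorly modified Ku80 on chromatin. Retention will therefore be scored separately from ubiquitylation.

**Timing.** Inhibitor-free cultures will be collected 5, 15, 30 and 60 minutes after irradiation to identify the peak. Denaturing lysis and nuclease digestion will precede pulldown.

**Drug schedules.** At that peak, we will compare vehicle with each inhibitor given one hour before, at, or shortly after irradiation. All arms will have unirradiated counterparts. The later schedules are unvalidated and will be retained only if they yield more signal than vehicle.

**Quantification.** For each sample, R equals ubiquitin signal divided by recovered Ku80 signal. We will report R divided by R for unirradiated vehicle.

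**Ubiquitin supply.** We will also measure free ubiquitin and a second radiation-induced substrate. Declines in both will be taken as support for general depletion.

**Function.** We will seek a ubiquitylation-deficient Ku80 variant and compare its residence at breaks with wild-type Ku80 in rescued knockout cells. It must still pair with Ku70, bind DNA ends and permit ubiquitylation of other substrates. The knockout alone would confound loss of the modification with loss of the complex. Adding inhibitor to the variant line will then reveal drug effects independent of Ku80 ubiquitylation.

**Limits.** The concern comes from UV-responsive human proteins after hour-long pretreatment, its mechanism is unconfirmed, and findings vary between groups. The analyst must check the schedule comparison before concluding that it applies to Ku80. Conclusions will not be extended to shorter exposures, later collections or purified chromatin.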